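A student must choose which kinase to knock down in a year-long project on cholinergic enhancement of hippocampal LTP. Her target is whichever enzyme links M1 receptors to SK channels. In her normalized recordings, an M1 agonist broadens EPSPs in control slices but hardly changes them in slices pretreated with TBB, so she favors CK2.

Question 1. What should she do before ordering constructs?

She should measure SK tail current under voltage clamp at baseline, in agonist, then in 100 nM apamin, comparing TBB with vehicle.

Question 2. Why are her EPSPs insufficient?

TBB itself can slow decay, even without functioning SK channels, masking an agonist that still works. Normalization conceals this. Reports vary, so she should inspect her raw baseline time constants.

Question 3. Which outcome would justify targeting CK2?

The surviving fraction, (I_agonist − I_apamin)/(I_baseline − I_apamin), should rise toward 1 in TBB. Similar fractions in both groups would give that choice no support.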